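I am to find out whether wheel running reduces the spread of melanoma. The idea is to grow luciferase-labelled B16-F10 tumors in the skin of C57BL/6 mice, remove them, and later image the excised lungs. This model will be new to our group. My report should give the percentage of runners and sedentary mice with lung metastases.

That percentage depends on what a dark lung means. With A673 Ewing sarcoma grown in the muscle of BALB/c nudes, imaging misses microscopic lung metastases that stained sections reveal in about half of untreated mice. Labs differ on this, and whether it carries over to my melanoma is unsettled. If it does, I would call affected mice clear and might overlook an effect of exercise.

So I'll confirm that my cells glow, image lungs from the first ten or so sedentary mice, and section them all for hematoxylin and eosin staining.

Tumor in dark lungs would make sections my endpoint. I would also stain those lesions for luciferase and, if it is gone, relabel before imaging again. Agreement, with several positives, would let me keep the camera and spot-check dark lungs from both groups. Blank sections throughout, or from a glowing lung, would mean cutting deeper. If both readouts stay blank, I need to rethink the model.

I'll book the microtome before ordering the main cohort.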